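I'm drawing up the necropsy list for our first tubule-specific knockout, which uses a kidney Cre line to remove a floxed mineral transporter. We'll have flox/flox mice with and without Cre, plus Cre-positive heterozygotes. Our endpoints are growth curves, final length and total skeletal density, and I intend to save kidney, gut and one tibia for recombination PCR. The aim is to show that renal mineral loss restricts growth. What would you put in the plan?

Add spine, in its own tube. A clean tibia leaves the vertebrae untested. In one γGT-Cre line with floxed Fgfr1, long bone is negative yet spine shows an excision signal, though the evidence for it is sparse. Those knockouts commonly have tail and vertebral malformations that remain unexplained. Whether your gene and driver do likewise is unknown, so check them directly.

Run kidney, spine and tibia PCR on several of your Cre-positive flox/+ animals, beside Cre-negative controls. Breed some Cre-only mice too. Score all tails and X-ray all spines, since some mutants may look normal, and tabulate abnormalities by genotype. Keep limb results separate from spinal and whole-body results, and measure minerals and hormones alongside them.

Negative, well-formed spines would strengthen your renal interpretation, although rare recombined cells can escape bulk PCR. If you find excision or deformity, flag length and total density as potentially confounded. In that case, postpone the renal claim and first try another driver for the same segment that is negative in spine.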